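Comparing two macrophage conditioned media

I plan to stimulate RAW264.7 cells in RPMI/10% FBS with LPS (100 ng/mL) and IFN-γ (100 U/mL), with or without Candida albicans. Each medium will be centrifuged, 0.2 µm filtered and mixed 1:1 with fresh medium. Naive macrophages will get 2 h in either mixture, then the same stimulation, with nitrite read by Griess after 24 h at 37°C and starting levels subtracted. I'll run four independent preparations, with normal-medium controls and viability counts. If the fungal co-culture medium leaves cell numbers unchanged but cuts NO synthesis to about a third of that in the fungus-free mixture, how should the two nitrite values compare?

The Griess reaction measures nitrite, a stable product of NO in oxygenated medium. Some NO ends up as nitrate, which the assay misses, but nitrite tracks synthesis as long as that split is similar in both mixtures. Your conditioned media will already contain nitrite from the first stimulation, probably in different amounts, and subtracting each mixture's starting level takes care of that.

Could the co-culture medium divert NO or destroy nitrite, making synthesis look lower than it is? It would have to remove a substantial share of some tens of micromolar product, and do so more than the fungus-free medium does. Candida can convert NO to nitrate using its flavohaemoglobin, but that enzyme is intracellular and needs a continuing supply of NAD(P)H. Centrifugation and filtration remove the fungi, and any leaked enzyme would have little to sustain it. Superoxide and other short-lived oxidants from the first culture will not survive the transfer. Acid-driven nitrite loss needs a pH well below that of a buffered mixture containing half fresh medium, and the serum is the same on both sides. There is therefore no plausible route to a loss large enough to alter this comparison.

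With equal cell numbers, volumes and incubation times, the nitrite gained should be proportional to the NO made. **The baseline-subtracted value in the fungal co-culture mixture should be about one third of that in the fungus-free mixture.** As an illustration, a gain of 30 µM without fungus would correspond to roughly 10 µM with it. Absolute levels will vary among your four preparations, but each pair should show approximately that threefold difference.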